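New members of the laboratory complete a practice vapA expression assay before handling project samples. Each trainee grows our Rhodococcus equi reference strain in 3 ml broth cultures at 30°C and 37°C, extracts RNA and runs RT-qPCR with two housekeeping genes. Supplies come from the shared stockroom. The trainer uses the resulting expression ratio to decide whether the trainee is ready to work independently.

1. Choose glass for all growth, including the overnight starter. Some plastic tubes lift vapA mRNA dozens of times at 30°C, spoiling the ratio despite flawless technique.
2. Substitute plastic only after several tubes from that lot match glass within replicate scatter at 30°C, with equal volume and shaking. A familiar catalog number is insufficient because the effect changes between lots.
3. Look for a ratio on the order of a hundred. If it is only a few, ask which tubes were used before blaming the trainee, since the baseline may already be induced.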